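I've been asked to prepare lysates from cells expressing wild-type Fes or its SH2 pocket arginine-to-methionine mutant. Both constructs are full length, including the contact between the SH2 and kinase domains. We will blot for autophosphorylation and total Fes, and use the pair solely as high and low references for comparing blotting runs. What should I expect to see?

I'm altering a domain with two duties, and one lesion could compromise both. That recalls Sec22b knockdown in immune cells, which is meant to block one delivery route but may also remove a set of endosomes, inflating that route's apparent role. Likewise, this Fes mutation perturbs the kinase-activating surface as well as the pocket, so ligand binding could get undeserved credit.

But that error requires me to assign the loss to a mechanism, and these lysates are only references. A weak band serves equally well whether it comes from lost binding, a disturbed interface or both. I expect a clear wild-type signal and little or none from the mutant. I'll prepare and aliquot the lysates as usual.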